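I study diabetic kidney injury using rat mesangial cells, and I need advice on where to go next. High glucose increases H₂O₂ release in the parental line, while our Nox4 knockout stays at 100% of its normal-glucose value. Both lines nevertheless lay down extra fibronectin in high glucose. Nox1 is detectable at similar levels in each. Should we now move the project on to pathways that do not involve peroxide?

First find out how much peroxide that 100% represents. Calculate H₂O₂ / (mg protein × hours) for both lines at both glucose levels. A Nox4 knockout can stop responding yet idle above its parent, with NOX1 supplying the peroxide. Steady Nox1 expression cannot exclude this, since activity depends on partners, so blot for those, especially p22phox, which may have risen. Then give the knockout Nox1 siRNA. Losing both peroxide and fibronectin induction would argue for staying with oxidases. Reports conflict and kidney cells may behave differently, so test before redirecting the project.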